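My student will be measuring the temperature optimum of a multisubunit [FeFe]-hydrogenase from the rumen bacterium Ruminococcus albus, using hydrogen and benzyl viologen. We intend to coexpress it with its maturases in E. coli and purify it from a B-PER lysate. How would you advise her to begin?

Have her compare two extractions of one pellet. Caldanaerobacter's multisubunit hydrogenase comes through B-PER purifiable but barely working, and is dozens of times more active after protected sonication. Hers may or may not share that weakness.

She should sonicate half in buffer containing 1 mM DTT and 2 mM FMN and give half B-PER, using argon flushing and nitrogen-saturated solutions throughout. Next she should measure each cleared extract's hydrogen-dependent dye reduction per milligram against nitrogen blanks, and test fresh dithionite separately. If B-PER falls clearly behind, she should adopt sonication, buffer and gas protection together.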